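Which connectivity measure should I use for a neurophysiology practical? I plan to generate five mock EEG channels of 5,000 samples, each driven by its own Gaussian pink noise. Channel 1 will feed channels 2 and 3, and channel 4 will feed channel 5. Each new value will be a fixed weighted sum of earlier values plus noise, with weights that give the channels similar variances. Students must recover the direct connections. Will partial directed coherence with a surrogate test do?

Yes, partial directed coherence (PDC) suits this exercise.

The time to worry is when coupling may be nonlinear. In a simulated network much like yours, making two of a driver's outputs quadratic fills the PDC map with false links. Not all labs get the same result, so with such coupling you would compare against partial mutual information on mixed embedding (PMIME) and check both on matched simulations. Your values, however, are fixed weighted sums. The coupling is linear by construction, and the channels are Gaussian with similar variances. Pink noise alone is no reason to change methods.

Have the students proceed as usual.

1. Remove each channel's mean and fit one multivariate autoregressive model to all five. Choose its order with an information criterion, and confirm that it is stable and leaves roughly white residuals.

2. Transform the coefficient matrices A(r) into B(f) = I − Σ A(r) exp(−2πifr), summing over lags r, with f in cycles per sample.

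3. Calculate PDC from source j to target k as |B_kj(f)| divided by the square root of Σ |B_mj(f)|², summing over all channels m.

4. Make 100 surrogate datasets by shuffling each channel's Fourier phases independently while keeping its amplitudes. Refit the model and recompute PDC for each.

5. Choose one summary in advance, such as mean PDC across frequencies. Accept a link when it beats the surrogates at p < 0.05.

6. Compare the accepted arrows with the wiring you programmed.

Tell the class that this threshold allows an occasional chance arrow, and that a link confined to low frequencies can be missed. PMIME would take more computation and can add an indirect link in a linear network. Build the practical around surrogate-tested PDC.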